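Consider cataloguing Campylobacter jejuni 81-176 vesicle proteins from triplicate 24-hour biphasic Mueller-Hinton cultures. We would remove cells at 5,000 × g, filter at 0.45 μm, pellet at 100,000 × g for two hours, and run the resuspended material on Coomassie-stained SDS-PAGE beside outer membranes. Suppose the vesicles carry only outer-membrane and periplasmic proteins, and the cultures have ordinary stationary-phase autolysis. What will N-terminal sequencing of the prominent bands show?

We have no step that separates vesicles from other particles of similar size. Strain 81-176 is motile, and its polar flagella are shed and sheared during growth and handling. The fragments stay in suspension at 5,000 × g, are thin enough to pass a 0.45 μm filter, and pellet at 100,000 × g. Autolysis adds large cytoplasmic assemblies, including ribosomes and the roughly 800 kDa GroEL complex, which will sediment wholly or partly in two hours.

Would these be abundant enough to matter? Vesicles make up only a small fraction of a culture's protein, so lysis of even a few percent of the cells can supply a comparable amount of material. Flagellar filaments contain thousands of copies of essentially one protein, which concentrates their mass in a single band. Both sources can therefore contribute bands visible with Coomassie.

We should find the major outer membrane protein, PorA, at about 45 kDa, together with other envelope proteins whose sequences begin after their signal peptides. However, we also expect prominent flagellin at roughly 60 to 65 kDa, and probably GroEL near 60 kDa, possibly with other cytoplasmic proteins. Bands that migrate together may give mixed sequences, and lipoproteins with blocked N-termini will give none. The outer membrane lane will not resolve their origin, because a band found only in our pellet could be either periplasmic cargo or a contaminant.

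The sequences will thus appear to show flagellar and cytoplasmic proteins in vesicles that actually contain neither. To obtain a vesicle catalogue, we should harvest earlier, float the pellet through an iodixanol density gradient, and check the fractions by electron microscopy and by blotting for PorA, flagellin and a cytoplasmic marker. We would then assign to vesicles only those proteins that move with the membrane fraction.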